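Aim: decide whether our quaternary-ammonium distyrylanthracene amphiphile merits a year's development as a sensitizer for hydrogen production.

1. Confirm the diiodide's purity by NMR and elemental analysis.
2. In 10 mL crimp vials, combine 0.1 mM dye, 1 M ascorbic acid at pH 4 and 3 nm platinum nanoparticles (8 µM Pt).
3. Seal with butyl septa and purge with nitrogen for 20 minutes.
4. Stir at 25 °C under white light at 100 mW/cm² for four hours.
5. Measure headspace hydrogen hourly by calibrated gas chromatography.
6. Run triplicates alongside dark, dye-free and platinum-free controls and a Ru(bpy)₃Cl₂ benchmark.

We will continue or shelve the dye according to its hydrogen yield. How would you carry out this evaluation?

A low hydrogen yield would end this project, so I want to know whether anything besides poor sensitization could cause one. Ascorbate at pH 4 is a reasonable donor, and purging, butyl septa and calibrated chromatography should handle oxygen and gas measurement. The dye's physical state is less secure. Distyrylanthracenes lose excitation by twisting when dissolved, so this one probably needs to aggregate to work. What would hold its charged headgroups together? Weakly hydrated iodide can pair with them, but the dye brings only 0.2 mM, swamped by well-hydrated ascorbate. Despite the high ionic strength, it may dissolve and look inactive while every control behaves properly.

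I would therefore titrate sodium iodide into the dye in the actual donor solution, up to tens of millimolar, until emission rises to a plateau and microscopy confirms particles. Then measure hydrogen with and without that addition, treating the benchmark likewise to reveal any inhibition of platinum. I would shelve the dye only if it performs poorly when demonstrably assembled and the catalyst still works.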